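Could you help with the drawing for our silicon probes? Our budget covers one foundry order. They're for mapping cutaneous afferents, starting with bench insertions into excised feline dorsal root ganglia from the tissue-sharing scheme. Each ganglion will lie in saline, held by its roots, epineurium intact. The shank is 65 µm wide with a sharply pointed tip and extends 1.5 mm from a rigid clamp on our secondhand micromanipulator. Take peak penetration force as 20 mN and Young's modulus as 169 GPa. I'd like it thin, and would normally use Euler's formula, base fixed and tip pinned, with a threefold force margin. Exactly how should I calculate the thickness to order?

I need a buckling load of 60 mN. Euler's formula is P = π²EI/(KL)², with I = wt³/12 for bending through the thickness, so t = [12P(KL)²/(π²Ew)]^(1/3). With a pinned tip, K = 0.7 and I get about 19.4 µm.

But will the tip stay in line? A sharp point should catch in the epineurium without skating, though that only pins it to the ganglion, which can itself move. To act as a pin, the tissue needs a sideways stiffness of at least roughly P/L, or 40 N/m at my design load. Guessing at two roots, each 5 mm long and under 10 mN of tension, I get 2T/l, or about 4 N/m. Slacker roots would give less, the ganglion can also roll, and saline provides no static restraint. Even allowing for my rough guess, I can't count on a pin.

If the tip is free to sway, K = 2 and the buckling load falls about eightfold. My 19.4 µm shank would then buckle near 7 mN, well before penetration at 20 mN, so the threefold margin doesn't cover the error.

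Recalculating with K = 2, I have t = [12 × 0.060 × (0.003)²/(π² × 169 × 10⁹ × 65 × 10⁻⁶)]^(1/3) metres, or 39.1 µm. That is still less than the width, so I have used the correct bending axis. Compressive stress at penetration is only about 8 MPa, far too low to crush silicon. The clamp is rigid, and even 10 µm of sideways wander from the secondhand manipulator would add only about 45 MPa of bending stress, against a strength of order 1 GPa.

With one foundry order, the pinned calculation carries too much risk of a whole batch that buckles. I would calculate it as fixed and free, and order a minimum finished thickness of 40 µm, which buckles at about 64 mN.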